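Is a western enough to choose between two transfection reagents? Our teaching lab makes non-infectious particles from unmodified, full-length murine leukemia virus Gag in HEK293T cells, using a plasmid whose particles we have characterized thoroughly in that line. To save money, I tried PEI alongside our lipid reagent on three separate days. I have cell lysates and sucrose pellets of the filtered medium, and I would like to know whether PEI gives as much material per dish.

Yes, it is. The time to distrust a pellet is when an altered Gag might have lost the ability to assemble, because such a protein can produce a convincing band without any particles. Settling that takes electron microscopy. Both of your conditions express the same intact protein, already known to form particles in these cells, so pelleting is a suitable measure of yield.

Load the same fraction of each dish's pellet, keeping each day's pair on one membrane. Probe for Gag, subtract background, and use serial dilutions to confirm that the bands are unsaturated. For each day, work out 100 × PEI pellet signal / lipid pellet signal, then report the average and range.

Probe the lysates with the same antibody to help explain any gap. If pellet and lysate signals fall together, PEI is probably just giving less expression per dish. Base the purchase on the pellet comparison, since dividing by lysate would cancel the delivery difference you care about. Then buy whichever reagent gives enough material at the lower cost.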